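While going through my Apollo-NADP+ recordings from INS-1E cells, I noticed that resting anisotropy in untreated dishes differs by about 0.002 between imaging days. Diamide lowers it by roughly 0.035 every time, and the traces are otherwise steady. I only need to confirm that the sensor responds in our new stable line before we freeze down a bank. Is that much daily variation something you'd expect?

Yes, a difference of 0.002 between days is ordinary for anisotropy imaging. Small changes in room temperature, optical alignment, background subtraction or the G-factor can shift the baseline that much. It is only about 6% of your diamide response, which is reproducible and in the right direction, since NADP+ makes the sensor dimerise and homo-FRET lowers the anisotropy. Your line responds, so go ahead and freeze the bank.

For the freeze, I would do the following:

- Harvest healthy cultures at about 70 to 80% confluence and the lowest passage you have, since INS-1E behaviour can drift with prolonged culture.
- Freeze around 2 to 3 million cells per vial in your usual freezing mix, or complete medium with 10% DMSO. Cool at about 1 °C per minute to −80 °C, then move them to liquid nitrogen the next day.
- Test the culture for mycoplasma, if you have not done so recently.
- Thaw one vial after a week or so to check recovery, fluorescence and the diamide response. Let the cells attach before adding back any selection antibiotic.

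Keep a representative trace with the bank records, along with the passage number, diamide concentration, objective and acquisition settings, so that you have a benchmark for future thaws. In later experiments, expressing responses as a change from each dish's own baseline and running controls on the same day will take care of an offset this small.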